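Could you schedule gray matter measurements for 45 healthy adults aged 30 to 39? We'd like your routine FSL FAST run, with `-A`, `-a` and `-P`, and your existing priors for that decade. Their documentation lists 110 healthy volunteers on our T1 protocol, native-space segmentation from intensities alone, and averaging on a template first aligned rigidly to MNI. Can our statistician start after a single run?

Most people would worry about age mismatch, but your participants and our priors cover the same decade.

The less obvious question is where an averaged reference came from. If its contributing fits all leaned on one faulty assumption, it passes their common error to later estimates. MNI tissue priors can do this to FAST even when used solely for initialization, and averages of such segmentations need rebuilding.

That requires MNI tissue probabilities to have entered the original segmentations. Ours came from intensities alone, and rigid alignment to MNI merely positioned the template. These are already age-matched priors from prior-free segmentations, used in the healthy adults for whom the method is supported.

We'll book one run with the existing priors, active at initialization and in the final classification as you specified. Your statistician can start once routine quality control is complete.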